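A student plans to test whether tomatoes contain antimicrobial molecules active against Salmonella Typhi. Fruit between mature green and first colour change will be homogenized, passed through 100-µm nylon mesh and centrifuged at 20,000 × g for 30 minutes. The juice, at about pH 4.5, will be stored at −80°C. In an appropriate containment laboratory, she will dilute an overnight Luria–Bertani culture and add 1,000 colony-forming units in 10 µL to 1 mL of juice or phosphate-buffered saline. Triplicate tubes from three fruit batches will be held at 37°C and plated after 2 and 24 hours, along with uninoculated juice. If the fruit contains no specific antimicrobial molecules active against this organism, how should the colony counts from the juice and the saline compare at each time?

The juice differs from saline in both acidity and nutrients, so each must be considered before predicting the counts.

The first concern is that pH 4.5 might kill the bacteria by itself and imitate an antimicrobial molecule. To do so convincingly, it would have to remove most of an inoculum of about 1,000 colony-forming units per mL. However, Salmonella can generally grow down to roughly pH 4, and rapid killing requires considerably stronger acidity. Tomato's main acids, citric and malic, are mostly ionized at pH 4.5 and cross membranes poorly compared with acetic acid. The overnight inoculum is also in stationary phase, when acid tolerance is high. Typhi is less hardy than some other serovars, so a lag or modest loss is plausible, but elimination by acidity alone is unlikely.

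The second consideration is that juice supplies sugars and amino acids, while saline supplies almost nothing beyond any broth carried over. This will matter little in two hours, while the cells adjust, but a day at 37°C allows even slow growth to become visible. Cells in saline should mostly persist, with some decline from starvation or some growth on residual broth. The difference favours the juice, so it could conceal weak inhibition but would not create false killing.

Without specific antimicrobial molecules, the counts should therefore be similar at 2 hours, near 1,000 per mL, or about 100 colonies from a 100-µL sample. At 24 hours the juice should still contain plenty of viable bacteria, probably at least as many as the saline and possibly orders of magnitude more, so dilutions should also be plated. Uninoculated juice should give no Salmonella colonies. A large fall in juice relative to saline would not be expected and would reasonably indicate antimicrobial activity, which a citrate and malate control at the same pH could then confirm is independent of acidity.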